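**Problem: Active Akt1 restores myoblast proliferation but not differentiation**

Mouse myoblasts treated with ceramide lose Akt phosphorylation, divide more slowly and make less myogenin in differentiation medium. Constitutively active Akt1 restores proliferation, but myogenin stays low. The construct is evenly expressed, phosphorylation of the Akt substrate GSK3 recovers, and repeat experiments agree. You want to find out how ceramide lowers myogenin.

Knock down each Akt isoform separately before searching outside the family. Your construct replaces only Akt1, so anything that needs Akt2 or Akt3 can stay suppressed. Recovery of proliferation or a shared substrate such as GSK3 cannot exclude this.

1. Check which isoforms are expressed and which ceramide inhibits.
2. Deplete each without ceramide, confirm that the others are spared, and measure both outputs. Look for proliferation following Akt1 and myogenin following a relative. Combine knockdowns if single ones do nothing.
3. Apply two distinct pan-Akt inhibitors separately, without ceramide. Both should lower myogenin if it depends on Akt.
4. During treatment, knock down the suspected shared regulator, such as PP2A. Weaker suppression places myogenin downstream of it, although PP2A has many other targets.

If these tests agree, ceramide probably acts through the other isoform. Confirm this by expressing its active form during treatment. Favor another pathway if verified pan-Akt inhibition spares myogenin or restoring all relevant isoforms fails. Until then, report only that Akt1 was insufficient.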